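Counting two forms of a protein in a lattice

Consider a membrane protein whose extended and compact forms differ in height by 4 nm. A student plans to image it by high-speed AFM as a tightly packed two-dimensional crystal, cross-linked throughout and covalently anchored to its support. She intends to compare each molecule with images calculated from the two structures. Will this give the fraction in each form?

It will. Static matching becomes unsafe when a molecule moves between scan lines, so that one frame mixes several poses. In simulated images of a mobile membrane complex, this causes frequent misassignment. Here, cross-linking and anchoring hold each molecule in one pose throughout the scan, and the height difference is far above ordinary imaging noise.

The student should subtract the support height, render both structures with the tip shape, assign each molecule to the form that better matches its heights, and report the two fractions.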